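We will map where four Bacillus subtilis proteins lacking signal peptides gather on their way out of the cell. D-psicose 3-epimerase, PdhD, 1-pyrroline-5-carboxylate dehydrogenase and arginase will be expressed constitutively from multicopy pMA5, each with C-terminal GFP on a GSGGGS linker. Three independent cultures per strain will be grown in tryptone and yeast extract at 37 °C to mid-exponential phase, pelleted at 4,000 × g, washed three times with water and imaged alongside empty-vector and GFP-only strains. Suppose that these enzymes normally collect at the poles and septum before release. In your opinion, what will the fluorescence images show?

Following the fusion from synthesis to slide, the first place it can stall is folding. Constitutive multicopy expression will leave plenty in the cytoplasm and could produce inclusion bodies, which also sit at the poles. That would add foci without erasing the real ones, although your GFP-only strain cannot exclude aggregation driven by the enzyme.

Next comes export, which bulky GFP could slow. However, you are imaging the waiting protein, and a fusion that reaches its exit site and stalls would brighten that site. To change the pattern, GFP would have to disrupt targeting itself, which is unlikely for all four enzymes with a flexible linker.

Spinning and washing then discard released protein while retaining the intracellular pool. Water can de-energise B. subtilis and start autolysis, so image promptly, but most cells should keep their contents over a few short washes.

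I expect bright spots at one or both poles and at the septa of dividing cells, over diffuse cytoplasmic fluorescence, with contrast varying among the enzymes. GFP alone should fill cells evenly, and the empty-vector strain should show only faint autofluorescence. This would match the localisation you suppose, although the images alone would not prove that export occurs there.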